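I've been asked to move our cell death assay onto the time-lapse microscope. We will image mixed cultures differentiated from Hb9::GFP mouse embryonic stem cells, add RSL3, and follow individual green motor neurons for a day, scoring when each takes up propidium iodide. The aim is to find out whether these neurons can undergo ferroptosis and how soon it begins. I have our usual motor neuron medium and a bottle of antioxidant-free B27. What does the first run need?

The medium needs my attention before the optics do. Our recipe contains β-mercaptoethanol (BME), which protects these cultures from RSL3 even when the B27 has no antioxidants. I could film a whole day of healthy neurons that would have died without it. Labs differ in what they find here, so my first run will include both media.

First, I'll plate one differentiation across the imaging plate and grow it as usual, with BME, until treatment.

Next, I'll make two media with antioxidant-free B27 and propidium iodide, one with BME and one without. Each gets its own twofold RSL3 series, from 2 µM to below 1 nM. I need the low end because something near 10 nM halves viability without BME. Each also gets vehicle wells, cell-free wells for background, and wells with RSL3 plus 1 µM ferrostatin-1.

Then I'll take baseline images and replace the medium completely. This is the step I mustn't shortcut. On the microscope I like to add an equal volume of double-strength drug so that nothing moves, but that would leave the BME at half strength.

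Finally, I'll image for 24 hours with identical illumination, count the starting neurons that still exclude dye, and compare each dose with vehicle in the same medium.

If the BME-free vehicle wells deteriorate, I'll report that with both curves. If nothing dies anywhere, I'll hunt for leftover antioxidants and try the RSL3 on a line known to be sensitive. Any time to death gets reported with its medium, since the BME-free figure need not reflect the neurons' normal sensitivity.

Matching killing curves will let me keep our usual recipe. If BME suppresses death and ferrostatin-1 saves the BME-free neurons, I'll record the remaining movies without BME.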